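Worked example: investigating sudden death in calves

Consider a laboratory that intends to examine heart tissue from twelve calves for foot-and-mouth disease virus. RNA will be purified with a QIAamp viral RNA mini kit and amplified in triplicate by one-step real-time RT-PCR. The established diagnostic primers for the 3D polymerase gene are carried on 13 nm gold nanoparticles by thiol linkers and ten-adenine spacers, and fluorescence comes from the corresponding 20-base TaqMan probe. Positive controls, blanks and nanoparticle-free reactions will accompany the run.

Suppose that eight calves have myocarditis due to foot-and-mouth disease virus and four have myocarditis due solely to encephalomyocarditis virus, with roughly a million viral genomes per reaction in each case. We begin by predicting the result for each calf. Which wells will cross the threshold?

Both viruses are picornaviruses with a 3D polymerase gene, so cross-reaction deserves consideration. A false signal would require both primers and the probe to recognise encephalomyocarditis virus, which belongs to another genus and is highly divergent in nucleotide sequence. A million genomes should not overcome that. Gold and thiol linkers supply no missing complementarity, and the adenine spacers leave the 3′ ends unchanged. Their copied complements pair too weakly with the kit's poly(A) carrier to matter at annealing temperature.

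False negatives are the other concern. Gold can adsorb enzyme and dim fluorescence, while residual haem, guanidine or ethanol can inhibit amplification. However, a million genomes should cross at roughly cycle 18 to 22, so detection would survive even a thousandfold loss, which is unlikely with washed extracts and working conjugate controls. Heat and reducing agents may detach primers from the gold, but those primers remain functional and specific.

All 24 nanoparticle wells from the eight foot-and-mouth disease calves should therefore cross the threshold, as should the positive controls. The 12 wells from the four encephalomyocarditis calves and the blanks should stay below it. The nanoparticle-free reactions should give the same pattern.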